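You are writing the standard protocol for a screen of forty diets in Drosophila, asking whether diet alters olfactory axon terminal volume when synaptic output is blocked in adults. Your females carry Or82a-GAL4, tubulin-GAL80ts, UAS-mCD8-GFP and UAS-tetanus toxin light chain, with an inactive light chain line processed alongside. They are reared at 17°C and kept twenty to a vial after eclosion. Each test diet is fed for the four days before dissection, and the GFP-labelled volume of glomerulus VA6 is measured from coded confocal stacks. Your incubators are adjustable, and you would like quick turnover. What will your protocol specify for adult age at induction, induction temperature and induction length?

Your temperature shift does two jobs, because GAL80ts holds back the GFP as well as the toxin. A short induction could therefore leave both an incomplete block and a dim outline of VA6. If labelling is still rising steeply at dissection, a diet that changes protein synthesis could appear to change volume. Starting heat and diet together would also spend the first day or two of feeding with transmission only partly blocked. None of that establishes that longer or hotter induction is harmless. The shift that brightens the label also loads the axons with a protease, and their shape is your readout. Could the toxin injure them? If so, the inactive line would not separate injury from silencing, since it has neither. That makes induction a dose to keep low.

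Reasoning cannot say where injury begins. It has been found experimentally in these neurons that the toxin can damage axons, especially in young adults, and that ageing the flies and inducing below 30°C lessens this. The evidence is thin, so the settings are starting values. Four mild days tend to give a measurable outline, and the inactive line will flag diets that alter the label regardless of block. A partly blocked start is the smaller price.

Specify eight days at 17°C after eclosion, then 27.5°C for the four diet days only, for both lines. Because damage or weak silencing remains possible, first inspect one batch for beaded or broken axons and confirm that transmission is blocked.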